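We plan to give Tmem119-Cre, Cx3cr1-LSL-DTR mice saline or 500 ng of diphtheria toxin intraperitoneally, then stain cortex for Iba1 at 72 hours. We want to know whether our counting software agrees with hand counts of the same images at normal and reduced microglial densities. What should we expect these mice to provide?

Best answer: You are exposing a whole animal to a treatment aimed by markers. Cells elsewhere can share those markers, so effects of their loss may be blamed on the target. Indeed, lung interstitial macrophages express both your genes and are depleted by just 50 ng. Anyone assigning a function to microglia would need to screen expression across organs and pilot low doses with early harvests.

Your mice should lose those lung cells too, but you are comparing two counts of one image. Nothing happening in the lung can change whether the software counts that image correctly.

Expect fewer microglia after toxin, though not necessarily a nearly empty cortex. Collect the brains at 72 hours and compare the counts as planned.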